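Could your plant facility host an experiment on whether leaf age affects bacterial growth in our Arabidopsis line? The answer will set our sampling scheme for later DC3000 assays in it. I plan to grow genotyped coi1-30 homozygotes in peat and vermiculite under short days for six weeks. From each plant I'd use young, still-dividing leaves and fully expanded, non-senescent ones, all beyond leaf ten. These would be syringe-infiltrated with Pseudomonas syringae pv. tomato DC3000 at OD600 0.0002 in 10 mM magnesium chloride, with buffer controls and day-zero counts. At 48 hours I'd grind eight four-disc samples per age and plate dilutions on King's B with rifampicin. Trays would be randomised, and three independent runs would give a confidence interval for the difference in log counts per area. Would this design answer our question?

Both the genotype and the behaviour of the leaves during infection deserve some thought. Because coi1 plants cannot respond to coronatine, DC3000 usually grows less well in them, but your later assays will use this same line, so it is the right background. Jasmonate-insensitive plants are also vulnerable to fungus gnats in peat. Ordinary pest management should cover that, and taking both leaf ages from each plant limits the confounding. Staying beyond leaf ten and avoiding senescence removes the juvenile and ageing leaves that might otherwise complicate the comparison.

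Young leaves have smaller air spaces and may take up less inoculum per area, but your day-zero counts will reveal that. The low dose also leaves room for multiplication, so a shared ceiling at 48 hours is unlikely to conceal a difference.

What those counts cannot reveal is the change in the leaf itself. A leaf that is still dividing will keep expanding after infiltration, whereas a fully expanded one will not. A disc cut from the young leaf at 48 hours therefore represents a smaller piece of the originally inoculated tissue. As a rough estimate, its area could increase by half or even double, lowering counts per area by about 0.2 to 0.3 log units despite identical bacterial multiplication. Buffer controls would look normal, and all three runs would reproduce the bias. It could make young leaves seem more resistant or conceal somewhat greater susceptibility. Counts per area would still describe density correctly, but could misstate growth.

I would run the experiment with one addition. Infiltrate whole leaves, photograph the same leaves against a scale at infiltration and harvest, and multiply each final count per area by its fold expansion before comparing it with day zero. Keep the uncorrected densities alongside for planning your sampling. I am confident about the direction of this bias, though less sure of its size, and it matters most if the true age effect is modest.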